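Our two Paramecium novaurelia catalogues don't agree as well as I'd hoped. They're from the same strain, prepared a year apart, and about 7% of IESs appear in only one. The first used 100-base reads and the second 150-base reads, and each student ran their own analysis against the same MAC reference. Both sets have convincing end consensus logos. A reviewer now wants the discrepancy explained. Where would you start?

I'd start by running both raw read sets through one pipeline, with identical versions and filters. Two independent analyses are the likeliest source of a 7% difference, followed by coverage and read length. The good logos suggest that both catalogues are mostly real, but say little about what each missed.

Before that rerun, check how the lists were compared. Repeats at IES ends can let the same element be placed at different TAs, and coordinate conventions can differ by one base. Left-align the calls, then see how many unique ones have a partner within 5 to 10 bases. That may remove part of the discrepancy in an afternoon.

Next, trim the 150-base reads to 100, downsample to equal depth and call again, recording the disagreement after each step. Compare depth over shared IESs, because preparations with equal total coverage can contain very different amounts of germline DNA. If most unique calls come from the longer reads and disappear on trimming at matched depth, read length explains them. Weakly supported calls unique to each side suggest sampling near the detection threshold.

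For the remainder, map both datasets to a reference containing all the IESs and count junction reads. Support in both means the caller simply missed one. Make separate logos and length distributions for the unique calls, since false positives would be hidden in the full sets. If well-covered sites remain exclusive to one sample, test about a dozen by PCR on both DNAs, and compare how the cells were staged or silenced.

Give the reviewer the fraction explained by each step, the concordance after uniform analysis, and one reconciled catalogue showing each dataset's support.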